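How could cells whose mitochondria leak more cytochrome c have less of it in their cytosol? In microglia, the brain's immune cells, exposed to amyloid beta, the leaked protein probably departs in shed vesicles, faster in some lines than others. Cytosolic measurements can then rank the lines backwards. What a compartment holds depends on its exits as well as its entrances.

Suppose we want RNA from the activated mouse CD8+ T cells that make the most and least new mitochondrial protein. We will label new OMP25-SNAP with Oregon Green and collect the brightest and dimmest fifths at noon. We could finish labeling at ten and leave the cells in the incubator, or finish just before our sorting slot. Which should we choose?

Both options rank production by contents, but one adds a long wait, during which unequal removal can reshuffle the ranks. Where microglia have vesicles, these cells have mitophagy, which extinguishes the label in lysosomes. Signal falls within 30–60 minutes, and a distinct dim population forms by two hours. Our supposed poor producers would be enriched for rapid degraders, and we would sequence the wrong cells.

We can't recover this signal from the medium, so we must get ahead of its loss. Label just before the slot, wash two or three times at 4°C, and sort immediately, keeping everything cold. Confirm that signal clearly exceeds tag-negative and freshly blocked controls. Use the two warm hours only as a separate degradation chase, with and without 20 nM bafilomycin A, which should shrink the dim population.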